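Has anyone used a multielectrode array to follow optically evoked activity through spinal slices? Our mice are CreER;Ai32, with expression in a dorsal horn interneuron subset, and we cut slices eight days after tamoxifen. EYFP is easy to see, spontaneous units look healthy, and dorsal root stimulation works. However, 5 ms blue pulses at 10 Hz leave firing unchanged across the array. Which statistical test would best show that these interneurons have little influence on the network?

Before choosing a test, find out whether the light fires your interneurons. At eight days it may well not. Ai32 photocurrent builds for weeks after recombination, probably as opsin accumulates, and cells can glow long before they can be driven. Your array cannot see their subthreshold responses, so borrow a patch rig and proceed as follows.

1. Prepare animals with at least three weeks between tamoxifen and slicing. This is the change that matters most. Inject earlier if you need young tissue.

2. Hold fluorescent cells at −70 mV and measure peak current during a 500 ms flash, reproducing the illumination on your array. Plot current against days since injection, choose an interval, and use it for every group. Expect something like ten picoamps at a week and over a hundred at three, although that expectation comes from a single line in unsliced cord. Nobody should assume that brighter light will remove the wait.

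3. Estimate the effect of a pulse with ΔV ≈ I × R × (1 − exp(−t/τ)), using photocurrent I, input resistance R, pulse length t and membrane time constant τ. A hypothetical cell with 20 pA, 800 MΩ and a 25 ms time constant gains only about 3 mV in 5 ms.

4. Let the cells sit at rest and measure spike probability and jitter at 0.1, 2 and 10 Hz. Your 10 Hz suits constitutively expressing calretinin and parvalbumin cells in slices, but constitutive Nts-Cre cells in intact cord under other lighting often drop spikes at 2 Hz. Whether cell type, light or preparation is responsible remains untested.

5. Return to the array at a verified rate, beginning with ten 5 ms pulses at 0.1 Hz. To claim direct connections, patch the targets, look for short, fixed latencies, and seek confirmation in tetrodotoxin plus 4-aminopyridine.

An unchanged network becomes informative only once you know the interneurons fired.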